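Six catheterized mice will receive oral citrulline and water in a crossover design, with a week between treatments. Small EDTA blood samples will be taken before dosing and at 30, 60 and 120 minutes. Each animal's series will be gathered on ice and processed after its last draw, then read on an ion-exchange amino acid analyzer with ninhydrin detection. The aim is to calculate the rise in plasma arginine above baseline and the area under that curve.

Consider how each point on the curve is produced. The analyzer reports the concentration at the draw, C(t), minus whatever was lost in the tube, L(t). Subtracting baseline gives:

Measured rise = [C(t) − C(0)] + [L(0) − L(t)].

The second bracket vanishes only if the losses match. Here the baseline waits two hours, while the last sample hardly waits at all. Two hours on ice can bring mouse plasma arginine from about 100 µM to less than 20 µM, with ornithine exceeding 150 µM, probably through arginase. Even water could thus appear to raise arginine severalfold. No detector can undo a change that has already happened in the tube.

Support for this effect is still preliminary, and its time course is unknown. Losses also vary among samples, so neither a correction factor nor subtraction of the water curve reliably cancels them. The solution is to bring every L close to zero.

1. Work with a centrifuge next to the cages, and offset the dosing times or have a partner handle the tubes.
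2. Centrifuge each EDTA sample the moment it is drawn, however clean it looks. This is the step that matters most.
3. Take off the plasma and quick-freeze it for −80°C storage, writing down the draw and freezing times.
4. Arrange protein precipitation promptly after thawing, as separation leaves some arginase in plasma.
5. Should any wait be necessary, first compare immediately separated and maximally held portions of blood from several mice under each treatment. Allow it only if the error is minor beside the expected rise.
6. Review individual curves before calculating areas. A baseline with scant arginine, abundant ornithine and a normal combined total suggests conversion. Its arginine/(ornithine + citrulline) ratio may be under 0.1, against roughly 0.8 in undosed chow-fed mice.

Any series already held needs validation against promptly separated samples, or a fresh collection, before its curve can be attributed to the dose.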